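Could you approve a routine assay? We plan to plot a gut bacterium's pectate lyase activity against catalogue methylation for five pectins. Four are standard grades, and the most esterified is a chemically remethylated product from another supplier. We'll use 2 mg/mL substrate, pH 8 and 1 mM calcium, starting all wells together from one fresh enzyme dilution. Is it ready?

Enzyme decay between assays would be the usual concern, but your simultaneous start removes it. I'd look instead at the end point of your series, which was manufactured differently. Anything else that sets it apart and boosts the readout will look like part of your trend. Ecologists get caught this way by land cover scores that also reflect disagreement among maps, so that species in badly mapped places seem to like mixed habitat.

Chemical methylation can fragment pectin, and shorter products are often, though not always, cleaved faster. You could report a taste for esters that your enzyme lacks.

Chain length can predict rate more strongly than methylation, so first run all five on size-exclusion chromatography, and check their labels by measuring saponified methanol per galacturonic acid. Compare only those of similar size, buying replacements if necessary. Also extend the concentrations down to 0.01 mg/mL and fit Km and Vmax. Methylation often acts mainly on Km, so a preference evident in dilute substrate can be absent or reversed at your 2 mg/mL.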